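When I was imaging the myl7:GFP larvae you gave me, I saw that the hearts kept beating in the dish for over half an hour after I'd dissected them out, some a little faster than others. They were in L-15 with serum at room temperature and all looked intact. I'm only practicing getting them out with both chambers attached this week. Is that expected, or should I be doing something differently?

Yes, that's expected, and it's a good sign that you're dissecting gently. The heartbeat comes from pacemaker cells at the inflow end of the atrium, so it needs no input from the rest of the fish. Larval hearts are small enough to get oxygen by diffusion and can beat for hours in L-15 with serum. Small differences in rate are normal too, reflecting variation between larvae and how much of the inflow region came along. They also tend to beat more slowly at room temperature than at 28°C.

You don't need to change anything. For this week, just check each heart under GFP for a thicker, brighter ventricle joined to a thinner, dimmer atrium. The beating helps, since you can watch the two contract in turn. The atrium is the easier one to tear or leave behind, so free the inflow end before pulling, and handle the heart by the outflow tract or neighboring tissue.

When you start moving them between dishes, rinse the pipette tip in your serum-containing medium first, because hearts readily stick to bare plastic.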